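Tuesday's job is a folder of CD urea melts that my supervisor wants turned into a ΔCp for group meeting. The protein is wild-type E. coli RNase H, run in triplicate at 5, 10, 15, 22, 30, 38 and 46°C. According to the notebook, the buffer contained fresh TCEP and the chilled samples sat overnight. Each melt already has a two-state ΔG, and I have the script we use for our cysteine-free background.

Most people would feed all seven temperatures into the script, and I nearly did. But this construct has its cysteines, and one of them makes apparent ΔG hold level below 15°C, even after a night in TCEP. I'd expect about half a kcal/mol of excess at 10°C and about one at 5°C. That would make the arch too shallow and ΔCp too small, and bootstrapping would never flag it.

So I'll start with the five temperatures from 15°C up, fitting ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin, with Ts marking maximum stability and ΔHs the enthalpy at that point. Then I'll overlay the cold triplicates. If they lie consistently above the prediction, beyond its uncertainty and their scatter, they stay out of the fit and appear on my slide as open symbols.

I'll also tabulate ΔCp with cutoffs of 5, 10, 15 and 22°C, looking for a rise that settles. I won't call the plateau extra stability, since it probably reflects non-two-state behavior and its mechanism is unresolved.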